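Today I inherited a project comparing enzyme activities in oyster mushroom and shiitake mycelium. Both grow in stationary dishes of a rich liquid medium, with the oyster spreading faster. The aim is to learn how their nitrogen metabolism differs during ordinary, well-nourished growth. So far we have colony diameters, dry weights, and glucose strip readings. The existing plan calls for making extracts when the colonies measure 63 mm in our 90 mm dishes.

I need evidence that the mycelium still has amino acids to consume on extraction day. Weights cannot supply it, because growth continues after free amino acids are exhausted, and the strips only report sugar. Our planned coverage is (63/90)², or 49%. Oomycetes in shallow rye broth can use half the supply by 20% coverage, so I suspect we are late, although mushrooms need their own calibration. Letting both run equally low would not help, since one might reorganize its metabolism while the other barely reacts.

I will hold medium batch and depth constant and sample each species between 10% and 80% coverage. After removing hyphae and protein, I will assay free amino acids and calculate spent concentration divided by uninoculated concentration, checking that no other nutrient goes first. Whatever size leaves roughly half or more becomes my scheduling target, even if I must pool mats.

Each real dish then gets the same assay. I will provisionally accept 40–70% remaining, an unvalidated range, and report the concentrations after checking that the species match.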